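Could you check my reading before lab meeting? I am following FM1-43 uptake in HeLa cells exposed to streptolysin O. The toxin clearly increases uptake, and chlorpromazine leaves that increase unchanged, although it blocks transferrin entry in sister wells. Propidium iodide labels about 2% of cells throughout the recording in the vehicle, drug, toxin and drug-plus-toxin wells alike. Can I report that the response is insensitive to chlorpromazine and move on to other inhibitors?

Yes, go ahead. Failed inhibition can mislead when a drug and a pore-forming toxin, each tolerated separately, injure cells together. That would call for retesting with less toxin. However, you measured permeabilization in the combined wells during uptake, and it was as low as in the others, so added damage does not explain your result.

Report that chlorpromazine was active but did not reduce stimulated uptake at this dose. Next, try dynasore and potassium depletion, keeping the propidium iodide counts. Claim pathway independence only if several validated perturbations fail across doses in intact cells.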